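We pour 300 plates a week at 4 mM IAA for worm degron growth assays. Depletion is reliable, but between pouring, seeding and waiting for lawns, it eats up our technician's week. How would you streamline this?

I'd switch to one big pour every two or three weeks and seed with concentrated bacteria. Use a peristaltic dispenser, add IAA at about 55°C, and store the plates sealed and dark at 4°C for up to a month.

Spin down overnight OP50, resuspend at 10x, and spot 50 to 100 µl per 6 cm plate with a repeating pipette. Plates are ready once dry, usually by the next morning. This removes most of the waiting, since 4 mM IAA slows lawn growth. Seed controls identically.

Lawns may also grow better on water-dissolved K-NAA, though probably not on ethanol-dissolved NAA. K-NAA can change phenotypes, so first pilot it against IAA in your growth assay, with solvent and untagged controls.

Then test 1 mM, which often suffices, and 12-well plates if you only score size or stage. Run each change alongside your current method once, including the oldest stored plates, because both food and dose can shift growth.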